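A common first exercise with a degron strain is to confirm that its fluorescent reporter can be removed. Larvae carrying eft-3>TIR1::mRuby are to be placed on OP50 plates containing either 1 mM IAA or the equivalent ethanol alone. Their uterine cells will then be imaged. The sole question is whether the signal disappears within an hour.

The endpoint here is one hour of reporter loss at 1 mM. Poor lawn growth becomes a concern when ethanol-dissolved auxin is used near 4 mM and the outcome depends on feeding, which is why food-sensitive work starts with the water-soluble salt K-NAA. In this exercise, either compound should nearly eliminate the signal, so switching offers no advantage. Image at 0, 30 and 60 minutes, and express background-subtracted fluorescence as a fraction of the control mean. Use the IAA plates as intended.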